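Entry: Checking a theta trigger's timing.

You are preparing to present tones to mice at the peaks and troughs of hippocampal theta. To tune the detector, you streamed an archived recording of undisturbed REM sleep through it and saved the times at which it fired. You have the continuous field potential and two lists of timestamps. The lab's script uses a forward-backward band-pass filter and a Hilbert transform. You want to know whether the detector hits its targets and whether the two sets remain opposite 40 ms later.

First ask whether anything happened to the animal at those timestamps. A forward-backward filter draws on later samples, so a large response to a tone can contaminate earlier phase estimates. Two correctly targeted conditions can then seem to merge shortly after onset.

These timestamps were assigned to an existing recording of undisturbed sleep. No stimulus followed them, so use the lab's script as it stands.

1. Filter the continuous recording around its theta peak and take the angle of the analytic signal.
2. Discard timestamps near file edges or artifacts.
3. Read the phase at each remaining timestamp and 40 ms afterward.
4. For each list, average exp(i × (phase at timestamp − target)), in radians. The angle gives the detector's bias, and a length near 1 indicates consistent timing.
5. Compare the two circular means at 40 ms. With 7 Hz theta, each should have advanced by about 100°, leaving them roughly opposite.

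If the targets are missed, inspect the detector's frequency setting, delay compensation and phase convention.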